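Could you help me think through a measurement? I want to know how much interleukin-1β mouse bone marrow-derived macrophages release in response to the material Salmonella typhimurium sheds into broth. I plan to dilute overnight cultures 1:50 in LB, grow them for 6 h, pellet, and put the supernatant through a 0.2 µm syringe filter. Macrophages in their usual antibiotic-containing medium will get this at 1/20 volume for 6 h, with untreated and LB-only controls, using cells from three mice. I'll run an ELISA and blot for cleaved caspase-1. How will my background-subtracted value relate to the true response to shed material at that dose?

Pelleting removes most of the bacteria, and a 0.2 µm filter retains the rest, since Salmonella rods are roughly 0.7 µm or more wide. Soluble proteins, LPS, flagellar fragments and most outer membrane vesicles pass through, giving you the mixture of shed material you want to test.

Live Salmonella are potent inflammasome activators, so could a few survivors account for the signal? They would need to reach appreciable numbers relative to the macrophages. An intact filter should leave essentially none, and any stray cell would enter antibiotic-containing medium with only 6 h to act. That is not a credible source of measurable IL-1β.

Your filtrate value minus the LB-only value should therefore be a fair estimate of the true response to shed material at 1/20 volume over 6 h, without inflation from infection. Subtract within each mouse, then report the mean and spread of the three differences. The untreated wells show whether LB itself contributes, and cleaved caspase-1 on the blot would support inflammasome processing as the source of the released cytokine.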